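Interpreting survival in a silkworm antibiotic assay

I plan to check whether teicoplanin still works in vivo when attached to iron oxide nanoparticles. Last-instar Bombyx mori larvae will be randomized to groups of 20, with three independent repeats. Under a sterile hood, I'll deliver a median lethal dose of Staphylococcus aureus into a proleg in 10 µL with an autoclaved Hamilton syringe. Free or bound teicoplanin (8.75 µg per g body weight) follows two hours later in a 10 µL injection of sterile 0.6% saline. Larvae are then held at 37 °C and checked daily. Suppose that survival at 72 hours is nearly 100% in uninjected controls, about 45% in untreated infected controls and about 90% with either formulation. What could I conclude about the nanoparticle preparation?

I first want to know what separates these groups besides the drug. The uninjected controls share the 37 °C incubation, so their survival clears the temperature, but they escape the needle. Could two punctures and 20 µL of fluid be killing larvae? That volume is modest for a last-instar silkworm weighing a gram or more, and the treated groups give me a direct check: they receive both injections and still reach 90% survival. Handling alone can therefore account for no more than about ten percentage points of mortality, far short of the 55 in infected controls. If those controls get only one injection, the extra injury falls on the treated larvae and slightly understates the benefit.

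Next I wonder whether the particles could protect without the antibiotic. Iron oxide might stimulate haemocytes or interact with bacteria, and free teicoplanin doesn't control for that. But it would have to prevent about four fifths of the deaths when given two hours after infection. That seems much less likely than protection by a potent antistaphylococcal drug, although a bare-particle group would settle it.

I also shouldn't assume that equal survival means equal potency. At 90%, both formulations are near the ceiling, and this dose may be well above what is needed. A partial loss of activity could be hidden, and some protection could come from drug released from the particles. That limits the comparison, but my question is whether the preparation still works.

With 60 larvae per condition, about 54 survivors against 27 is a clear effect. I would conclude that the nanoparticle preparation retains in vivo activity against S. aureus, giving 72-hour protection similar to free teicoplanin at 8.75 µg/g, with no obvious added lethality. To claim equal potency I would need a dose series, and to claim that the drug acts while attached I would need release measurements.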